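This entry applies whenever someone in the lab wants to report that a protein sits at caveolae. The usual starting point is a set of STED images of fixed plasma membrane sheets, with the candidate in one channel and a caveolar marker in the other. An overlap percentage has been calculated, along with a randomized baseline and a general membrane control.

1. Include clathrin as a third label on every coverslip. Its coats frequently border caveolae, creating overlap that neither randomization nor membrane controls rule out.
2. Mark individual caveolae positive or negative. A pooled figure near 20% fits either selective binding or spillover from clathrin.
3. Calculate the positive fraction separately within and beyond roughly 100–150 nm of clathrin edges, because spillover fades with distance. Try several boundaries, as none is validated.
4. Claim localization only if the remote group still beats chance, since real partners should not need clathrin nearby.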